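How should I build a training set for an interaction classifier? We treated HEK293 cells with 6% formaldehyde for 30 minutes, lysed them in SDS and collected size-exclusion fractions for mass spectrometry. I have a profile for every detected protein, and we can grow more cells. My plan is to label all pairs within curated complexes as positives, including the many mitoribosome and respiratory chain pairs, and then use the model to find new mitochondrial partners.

In SDS, an elution profile reflects what a protein is covalently attached to, which may be much less than the complex it belonged to. Formaldehyde can secure cytosolic complexes, integrins and even inner-membrane MICOS while leaving small mitoribosomal subunit proteins and most Complex I proteins as single chains. Label those pairs positive and you risk teaching the model that monomers of similar size interact.

Qualify your labels compartment by compartment before training.

1. Confirm how the samples were handled. You want extraction in 4% SDS at no more than 37 °C, separation in 0.2% SDS, and 95 °C reversal only afterward. A 1,000 Å column spans roughly 8 kDa to 2 MDa and needs calibrating in that buffer.
2. Blot a formaldehyde series. Most tubulin should exceed dimer size, while most GAPDH should not exceed tetramer size. Include a known complex from every compartment you will model, since cytosolic markers cannot vouch for the matrix.
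3. Compute R = apparent peak mass / monomer mass. Drop void peaks and those with R of about two or less from both training and prediction. This filter matters most for your existing data. If R is near one across a complex, treat it as dissociated.
4. Find each complex's median pairwise Pearson correlation, but accept a high value only at a plausible elution position.
5. Fractionate a native extract. Complexes that hold together there but are monomeric in your data probably received too few links. Look for their partners in the native profiles, and do not relabel them as negatives.

Regard other matrix complexes as doubtful until checked. The evidence for a matrix-wide effect is narrow, and the shortage of links is inferred, so your own comparison should settle each case. You could explore other formaldehyde concentrations or NHS-diazirine reagents, although neither is an established remedy.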